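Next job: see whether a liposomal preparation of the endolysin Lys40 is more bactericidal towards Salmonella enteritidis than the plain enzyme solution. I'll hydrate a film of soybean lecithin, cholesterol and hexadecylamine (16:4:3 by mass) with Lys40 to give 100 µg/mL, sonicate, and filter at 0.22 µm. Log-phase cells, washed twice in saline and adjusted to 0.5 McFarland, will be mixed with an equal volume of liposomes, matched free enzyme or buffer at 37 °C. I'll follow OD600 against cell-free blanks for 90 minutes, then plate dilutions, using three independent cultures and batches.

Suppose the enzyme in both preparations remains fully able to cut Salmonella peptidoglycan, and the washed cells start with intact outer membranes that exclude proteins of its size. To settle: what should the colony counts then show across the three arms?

Mixing gives roughly 7 × 10^7 cells and at most 50 µg of enzyme per mL. For a protein of around 20 kDa, that is roughly 20 million molecules per cell, so even a tenfold filtration loss leaves a large excess. Access is limiting, and free enzyme cannot cross the intact outer membrane.

Hexadecylamine makes the liposomes cationic, allowing them to bind and disturb that membrane within minutes. The lipid concentration is unstated, but an illustrative 1 mg/mL would supply roughly 0.5 mM amine, ample to coat the cells and possibly to kill without enzyme. This would reinforce the expected ranking while changing its explanation. Cationic vesicles can also clump cells, distorting OD600 and lowering counts severalfold, so a small drop warrants a look under the microscope.

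Buffer and free enzyme should therefore give similar counts, near the starting density, while the liposomal arm should give fewer colonies, by a margin that must be measured. That answers which preparation is more bactericidal. Attributing the killing to delivered Lys40 would additionally require matched empty liposomes.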